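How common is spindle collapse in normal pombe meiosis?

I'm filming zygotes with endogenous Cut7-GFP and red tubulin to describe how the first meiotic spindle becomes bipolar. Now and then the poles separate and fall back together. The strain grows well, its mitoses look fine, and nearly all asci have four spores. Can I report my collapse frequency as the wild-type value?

Not yet. Collapse is what weakened Cut7 would cause, and tagged motors can falter in meiosis I while passing all your checks. Abnormal spindles often still yield spores.

Film tagged and untagged Cut7 strains through spindle breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. Count collapsed and monopolar spindles, and compare assembly, metaphase and anaphase separately. Any excess over the matched control points to the tag. Take your wild-type frequency from untagged Cut7 zygotes, and measure GFP only in phases where the strains agree.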